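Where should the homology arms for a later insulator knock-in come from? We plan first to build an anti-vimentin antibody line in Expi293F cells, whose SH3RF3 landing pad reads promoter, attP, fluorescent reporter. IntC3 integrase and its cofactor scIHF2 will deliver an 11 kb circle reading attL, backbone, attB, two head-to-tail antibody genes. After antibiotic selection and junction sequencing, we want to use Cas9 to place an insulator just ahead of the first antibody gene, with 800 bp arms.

A hasty design would take the left arm from the pad promoter, assuming that the donor sheds its backbone and enters through attB. With this donor design, pad and enzyme pair in Expi293F, most selected, targeted clones contain the entire plasmid, inserted through attL. That arm would lie a whole backbone away from the cut.

Derive the correct neighbor as follows.

1. The integrase joins att sites, and one crossover inserts a whole circle, starting just after the site used. Reading around from attL gives:

   promoter–attP–backbone–attB–antibody genes–attL–reporter.

2. Reading around from attB gives promoter–attR–antibody genes–attL–backbone–attL–reporter, where attR is a hybrid site. A circle that had already lost its backbone gives promoter–attR–antibody genes–attL–reporter.

3. The routes therefore differ in what follows the promoter. On the selected pool, pair a pad promoter primer with a backbone primer for attL entry, and with a primer at the start of the antibody cassette for attB entry. Include parental cells as the negative control and an integrant from an attB-only donor as the attB positive control.

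4. Size and sequence the products, because the second pair could also reach across backbone. If only attL junctions appear, work from the first map. If only attB junctions appear, use the other two and test for backbone. If both appear, type each clone for both. If neither appears, examine the primers, integrase activity and random insertion.

5. A backbone-only circle could produce the attL band too, and only about a third of resistant, suitably fluorescent colonies are targeted in this system. Isolate several clones, sequence both junctions, confirm internal order by PCR, and count copies on a Southern blot with 20 μg of DNA and a fragment reaching into the genomic flank.

Order the arms from your verified clone's sequence. For an attL clone, take the left arm from the end of the backbone and attB, and the right arm from the beginning of the antibody cassette.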